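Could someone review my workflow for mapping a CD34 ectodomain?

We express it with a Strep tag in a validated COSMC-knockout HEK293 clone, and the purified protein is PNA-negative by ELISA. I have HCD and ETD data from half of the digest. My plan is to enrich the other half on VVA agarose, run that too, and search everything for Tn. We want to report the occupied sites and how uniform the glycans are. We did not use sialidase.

The most important change is to search for core 1 as well. COSMC is a chaperone, and deleting it leaves the synthase gene, C1GALT1, in place. Small amounts of core 1 can be visible by MS in PNA-negative protein, so looking only for Tn could exaggerate uniformity.

Put HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) on Ser/Thr as variable modifications. Allow combinations, and raise the per-peptide limit to cover all sites. If you see m/z 274.092 or 292.103, include sialylated forms at +291.0954 Da per NeuAc.

Skip VVA, which selects for Tn. Use the unenriched digest, or Jacalin, which captures both structures.

Experience is mixed among labs, so confirm whether your preparation has any core 1. Look for m/z 366.140 and precursors 162.0528 Da above the matching all-Tn peptide. Localize with ETD, since core 1 plus a separate Tn weighs the same as galactosylated core 3, and report unresolved sites as ambiguous.

If your application cannot tolerate core 1, move to a C1GALT1 knockout and check its product.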